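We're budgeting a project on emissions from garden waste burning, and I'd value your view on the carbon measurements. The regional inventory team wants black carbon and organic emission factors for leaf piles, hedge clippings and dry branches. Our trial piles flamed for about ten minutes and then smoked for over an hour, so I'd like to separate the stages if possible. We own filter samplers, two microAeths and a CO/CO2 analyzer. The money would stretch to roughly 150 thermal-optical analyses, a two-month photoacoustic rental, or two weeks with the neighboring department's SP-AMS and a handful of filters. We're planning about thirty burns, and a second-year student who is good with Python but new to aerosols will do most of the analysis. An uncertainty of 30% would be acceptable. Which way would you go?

I'd buy the thermal-optical analyses. They give both organic and elemental carbon, cover all thirty burns, and suit a newcomer.

Sample flaming and smoldering separately, switching filters when the flames die. Allow 60 analyses for those, 45 for backup filters to correct vapor adsorption, and 45 for blanks, duplicates and loading trials. Calculate emission factors by carbon balance, weighting stages by fuel burned, ideally with the pile on a scale.

Run the microAeths diluted, at 880 nm. Report smoldering EC as an upper limit, because charring can inflate it. With ten burns per fuel, 30% is plausible for mean OC but tighter for EC.

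Choose the photoacoustic only if the inventory requires optical BC, so ask first. Two weeks of SP-AMS would better suit a chemistry study.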